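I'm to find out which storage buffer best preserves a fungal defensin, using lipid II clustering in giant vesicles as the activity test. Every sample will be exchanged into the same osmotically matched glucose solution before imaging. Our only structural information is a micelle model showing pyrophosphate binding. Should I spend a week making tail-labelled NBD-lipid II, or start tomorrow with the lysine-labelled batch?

Buffer carryover won't upset the vesicles, given the exchange. What bothers me is hanging a reporter on a molecule whose working surfaces I don't really know, since extra bulk can block a contact nobody has mapped. A tag can weaken a truncated protein's hold on DNA while sparing the full-length version, probably by covering a secondary binding site.

My unmapped surface is the pentapeptide, which micelles can't be trusted to clear. If the defensin uses it, every sample might look dead, and I'd blame storage.

Lysine NBD can conceal clustering by a stem-engaging ligand even when the side chain looks idle. That's probably interference, and known from just one defensin, but enough to justify the week. I'll label the tail's far end, use 0.4 mol%, and check fresh defensin by atomic force microscopy on bilayers with and without 1 mol% native lipid II.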